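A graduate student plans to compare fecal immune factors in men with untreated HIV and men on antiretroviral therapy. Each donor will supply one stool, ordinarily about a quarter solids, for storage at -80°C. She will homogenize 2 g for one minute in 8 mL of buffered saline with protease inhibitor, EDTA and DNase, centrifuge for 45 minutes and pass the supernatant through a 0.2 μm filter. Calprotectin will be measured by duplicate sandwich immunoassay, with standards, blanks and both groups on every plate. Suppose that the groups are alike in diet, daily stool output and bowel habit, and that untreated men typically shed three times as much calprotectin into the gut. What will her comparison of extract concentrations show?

Homogenizing 2 g of stool in 8 mL of buffer dilutes it roughly fivefold. Centrifugation and filtration remove debris and bacteria, while soluble calprotectin passes into the extract. The assay therefore tracks calprotectin per gram of wet stool, which is the amount shed each day divided by daily stool mass, scaled by a recovery that both groups share.

Using wet weight raises the question of whether watery stools could dilute away the difference. To erase a threefold excess, untreated men would need to pass about three times as much stool, as might happen with substantial diarrhea. Here, output, diet and bowel habit are alike. Ordinary variation in water content will add some scatter between donors without favoring either group.

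Her extracts from untreated men should thus contain about three times as much calprotectin as those from treated men. Individual values will probably overlap because calprotectin varies widely between people, so she should compare log concentrations and report the ratio of geometric means with its confidence interval.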